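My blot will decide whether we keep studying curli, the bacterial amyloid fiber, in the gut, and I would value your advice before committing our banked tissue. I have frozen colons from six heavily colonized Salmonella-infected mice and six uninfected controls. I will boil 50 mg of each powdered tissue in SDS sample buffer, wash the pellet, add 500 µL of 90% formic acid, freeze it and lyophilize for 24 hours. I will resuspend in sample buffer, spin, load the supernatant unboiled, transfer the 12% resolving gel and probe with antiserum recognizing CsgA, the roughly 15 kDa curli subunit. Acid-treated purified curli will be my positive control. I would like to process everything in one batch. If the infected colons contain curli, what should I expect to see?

A band near 15 kDa requires curli to survive the washes, dissociate in acid and enter the gel. Would boiling in SDS lose it? Curli resists that treatment, so it should stay in the pellet while most host protein leaves. Is loading unboiled a problem? The acid does the dissociating and SDS coats the released subunits, so heat adds little. Cross-reaction with host proteins or resident bacteria should largely be revealed by the uninfected colons.

Will one acid exposure release enough monomer, though? Ten volumes of acid per original tissue volume is plenty, so dilution hardly matters. Access worries me more. Salmonella curli is enmeshed with cellulose and DNA, and here it will be packed among insoluble tissue and digesta. Fibers could be only partly dismantled. Large remnants would then be discarded in the final spin, while smaller ones would be loaded but stall in the wells or stacking gel. Transferring only the resolving gel would throw those away too. Since bacteria make up little of even a heavily colonized colon, the remaining monomer could fall below detection.

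Would the positive control warn me? Purified fibers are concentrated and freely exposed to acid, so they could give a strong band while every tissue extraction failed. Processing all twelve together would then exhaust the bank on a false negative.

My expectation is that curli-containing colons may show mainly high molecular weight signal at the wells, with a faint or absent 15 kDa band, so the planned blot risks looking blank. I cannot be sure of that, but it is likely enough to delay the batch. First, pilot a small infected portion alongside control tissue spiked with untreated fibers, comparing one round of acid and lyophilization with up to three. Second, transfer the stacking gel and wells too, judging any signal there against unspiked control tissue. Until the spiked tissue yields monomer, a missing band is no reason to abandon curli.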